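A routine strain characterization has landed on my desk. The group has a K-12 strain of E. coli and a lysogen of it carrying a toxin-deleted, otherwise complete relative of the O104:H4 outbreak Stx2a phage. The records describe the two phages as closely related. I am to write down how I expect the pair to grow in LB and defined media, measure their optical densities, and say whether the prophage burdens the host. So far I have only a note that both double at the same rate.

Equal doubling times tell me little about where these cultures will finish. It would be easy to dismiss spontaneous induction as rare and call any shortfall a metabolic burden. Yet lysogens from this particular group can peak around entry into stationary phase in plain LB, then sink to about 10-30% of the parent's final OD, apparently by inducing and lysing.

That is my provisional forecast. It rests on little evidence, and it has not been checked for toxin-deleted derivatives, although intact induction and lysis genes make it likely. Nor is it a rule for Stx2a phages generally, since uninduced 933W lysogens can release no detectable phage.

I will start by confirming which phage we have and that the host has functional recA. Then I will run a pilot under our normal aeration and measure uninduced phage release beside it. Only the curve can tell me whether, when, and how far OD falls.

For the main experiment I need all 24 hours of readings. From each curve I will take doubling time, peak OD, final OD, and the fraction lost, 1 − final/peak.

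In every medium I will also save exponential starter and final whole culture for qPCR of one phage gene and one chromosomal gene. Each sample gives ΔCt = Ct(phage) − Ct(chromosome). Subtracting the starter's value from the final value gives ΔΔCt, and 2^(−ΔΔCt) is the fold increase. A large increase together with a decline in OD would support induction.

The burden question belongs in minimal media with single carbon sources. If LB carryover gives two growth phases, I will fit the second. Yield defects that fail to track phage copy increases would point to a separate metabolic cost.

Finally, I will use colony PCR to see whether survivors still carry the prophage, and take viable counts across any decline to check that cells are dying.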